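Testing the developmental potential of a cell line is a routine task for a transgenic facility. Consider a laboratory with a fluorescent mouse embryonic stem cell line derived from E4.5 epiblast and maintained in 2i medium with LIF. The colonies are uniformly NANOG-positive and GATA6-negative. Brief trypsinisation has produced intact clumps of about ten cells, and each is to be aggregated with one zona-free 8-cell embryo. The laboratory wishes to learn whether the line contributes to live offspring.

Offspring in this assay arise when the host blastomeres surround the donor clump and form a continuous trophectoderm, leaving the donor cells to join the epiblast. Enclosure can fail if the donor brings an epithelium of its own. An intact E4.5 inner cell mass, for instance, bears a sheet of primitive endoderm, which has to be turned towards the host. An outward-facing sheet persists where trophectoderm should lie, allowing implantation but not development to term.

Although the present line came from an embryo of that age, its culture conditions and staining show that it consists of undifferentiated cells without an endoderm covering. Every side of a clump is equivalent, and the standard procedure is appropriate.

Drop one clump into each depression well in KSOM under oil, and settle a host against it without regard to direction. Incubate overnight, select the aggregates that have formed single compact morulae or blastocysts, and transfer them to pseudopregnant females. Score the pups for donor fluorescence, and breed the chimaeras if evidence of germline transmission is required.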